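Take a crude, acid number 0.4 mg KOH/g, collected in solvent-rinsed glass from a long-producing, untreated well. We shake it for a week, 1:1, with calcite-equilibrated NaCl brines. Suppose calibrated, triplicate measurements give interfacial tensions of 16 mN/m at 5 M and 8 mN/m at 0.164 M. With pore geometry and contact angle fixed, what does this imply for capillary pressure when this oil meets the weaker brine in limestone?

We start from Pc = 2γ cos θ/r, so with geometry and angle fixed, only the tension ratio matters. If that prediction failed despite good calibration and replicates, we would work backwards to something shared by every sample.

One candidate is a stray surfactant in the oil, which triplicates would faithfully reproduce. It would have to dominate the interface, yet the well is untreated, long production should have flushed out drilling fluids, and the glass was solvent-rinsed. Contamination is therefore unlikely. The crude's own acids can plausibly give these tensions, since calcite-equilibrated brine is alkaline enough to ionise some of them.

The other candidate is the shaking step, which might create an interface unlike the one in the rock. But a week with calcite-equilibrated brine is a reasonable match for prolonged contact in limestone. Very different pH or extensive flushing could shift the value, but nothing here suggests a shift large enough to erase a twofold difference.

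So we expect the capillary pressure in the weaker brine to be half as large, 8/16, with its sign unchanged. That halves the drive for imbibition if the rock is water-wet, or the barrier to brine entry if it is oil-wet.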